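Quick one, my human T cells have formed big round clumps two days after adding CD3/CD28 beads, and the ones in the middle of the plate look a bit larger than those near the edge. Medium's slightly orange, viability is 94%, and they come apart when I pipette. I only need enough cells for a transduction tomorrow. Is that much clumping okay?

Yes, that's fine. Big round clumps that pipette apart are just what well-activated T cells look like two days after beads, and 94% viability is healthy. Larger clusters in the middle usually reflect cells and beads gathering there as the plate is moved.

Slightly orange medium means they're growing. Today, gently resuspend one well and count it. If they're above about 1.5 to 2 million per mL, dilute to 0.5 to 1 million per mL in warm medium with your usual IL-2, typically 100 IU/mL. Otherwise, just top them up. Don't worry if the count is close to what you seeded, since they enlarge first and are only now starting to divide.

Tomorrow, break up the clumps before counting and adding virus, so the count is accurate and the cells are evenly exposed. The beads can generally stay in. If your protocol removes them, pipette thoroughly before using the magnet, or you'll lose the cells still stuck to them. Keep a well untransduced for setting your gates, and expect the clumps to reform within hours.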